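Leaving something out of your protocol doesn't keep it out of your experiment, because the system may have its own supply.

Take maltose-binding protein, which clamps shut on its sugar. Made in mammalian cells, it can be shut before you add any, probably on a host molecule that survives washing. You record that shape as open, add maltose, and see nothing happen.

Or take a trimmed-down enzyme that unwinds DNA with no ATP added. Has it escaped the need for fuel? More probably, nucleotide has stayed bound through purification, which you can check by dialysing longer and retesting with and without ATP. Both proteins seem to manage without something that they probably have.

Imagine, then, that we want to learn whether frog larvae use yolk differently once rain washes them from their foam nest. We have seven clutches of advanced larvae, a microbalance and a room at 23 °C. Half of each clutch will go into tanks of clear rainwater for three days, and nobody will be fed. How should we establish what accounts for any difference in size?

Once more, we know only what we haven't given, and anything obtained elsewhere will be mistaken for the system's own ability. Food takes the place of sugar or ATP, and a bigger swimmer could be wrongly praised for its use of yolk. But this supply would come from outside, continuously, so a single wash won't deal with it.

We have to look inside both groups. In water that seems perfectly clean, larvae can fill their guts and produce feces within two days, while their siblings in the nest are still solid with yolk. Sample at the split and at closely spaced, matched ages. Under the dissecting microscope, score yolk, foreign material and feces separately. Before ingestion starts, divide dry tissue gained by dry yolk lost. If the advantage appears only afterwards, report greater growth in water, with yolk use and feeding both possible causes.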